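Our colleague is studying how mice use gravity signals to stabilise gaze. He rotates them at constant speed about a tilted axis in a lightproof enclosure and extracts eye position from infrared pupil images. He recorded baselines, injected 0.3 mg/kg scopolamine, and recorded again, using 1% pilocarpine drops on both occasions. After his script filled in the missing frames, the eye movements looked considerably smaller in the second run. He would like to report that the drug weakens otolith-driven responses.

That report could attribute to the otolith pathways a loss that arose partly in the camera image. Scopolamine blocks the muscarinic receptors through which pilocarpine tightens the iris sphincter. The pupil probably stayed too wide to follow, and interpolation can flatten the resulting trace. More pilocarpine, or carbachol, would still have to compete with the blocker. He needs to ease the pull of the adrenergic dilator too, and should repeat the work as follows.

1. Add brimonidine 0.2%/timolol 0.5% to the pilocarpine treatment. Brimonidine lowers noradrenaline release by a route that scopolamine leaves open.
2. Use both in every recording, including fresh baselines and a saline group. Reserving them for scopolamine sessions would make the effects inseparable.
3. Pilot the regimen in darkness after scopolamine. As an unvalidated first try, place 1–2 μL of brimonidine/timolol on the recorded eye at injection and wick off the excess.
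4. Five minutes later, apply a similar amount of 1–2% pilocarpine and wick again.
5. Start about 15 minutes after that, aiming to end within 90 minutes of injection. Adopt the smallest dose that holds tracking to the end.
6. Measure pupil diameter in each group and correct the calibration, because matching drops need not produce matching pupils.
7. Watch alertness and body temperature. Brimonidine can sedate and timolol can slow the heart, so also compare the combination against pilocarpine alone in saline mice.
8. Test the groups at the same times, since responses can decline a little simply on retesting.

A reduction that survives these steps may well be real, as scopolamine can substantially weaken vestibular eye reflexes. The drop combination has been used at his scopolamine dose, but its advantage rests on experience rather than comparative pupil measurements, and each ingredient's contribution is unknown. Measuring pupils under both regimens during the pilot will show whether it helps on his rig.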